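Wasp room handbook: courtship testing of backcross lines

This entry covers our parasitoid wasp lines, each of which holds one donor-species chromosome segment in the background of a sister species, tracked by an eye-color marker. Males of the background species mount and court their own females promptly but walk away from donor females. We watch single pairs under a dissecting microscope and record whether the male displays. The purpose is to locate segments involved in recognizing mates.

A quick test on the two pure species could report that no segment matters when one does. Donor females may carry several cues that each prevent courtship, so a male who has come to like one still walks away. Use these steps to expose partial changes.

1. Rear F1 females and pilot them beside both pure species, using segment-free males and a few lines. You need a target that retains the donor cue and is disfavored yet sometimes courted. If donor females already get appreciable courtship, no substitute is needed.

2. Verify that males with the whole donor chromosome, or failing that pure donor males, prefer F1 to background females. This ties the assay to the species difference. Do not skip it, because the design comes from sparse evidence in Drosophila.

3. Allocate each line's males equally to F1 and background females. Keep donor females to a spot check, since columns of zeros cannot separate lines.

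4. Fix the scoring rule and sample size beforehand. Start from courtship in at least three of 30 minutes, adjusting during the pilot if displays are brief. With about fifteen lines, a gap of nearly 30 points takes some 80 males per target per line.

5. Calculate each line's F1 courtship fraction minus its background courtship fraction. Use Fisher's exact test, correct by Holm's method, and flag positive values. General listlessness lowers both fractions but should not reverse their order.

6. Judge flagged lines against the other marked lines. The marker or the segment itself may depress courtship substantially, making unremarkable carriers appear changed beside segment-free wasps.

7. Retest hits with background females treated with the candidate donor pheromone or with solvent. This separates that cue from everything else unusual about hybrids.

8. Keep negative regions under consideration, since small effects and those requiring a second locus can escape this screen.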